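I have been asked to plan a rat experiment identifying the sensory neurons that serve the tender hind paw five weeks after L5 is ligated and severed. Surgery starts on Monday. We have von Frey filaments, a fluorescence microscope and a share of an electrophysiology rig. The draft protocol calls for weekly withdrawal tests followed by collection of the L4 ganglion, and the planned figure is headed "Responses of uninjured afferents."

That heading assumes L5 stays disconnected, and five weeks is long enough for it to return. Its axons can form a thin, translucent bridge around even a tight tie, carrying impulses from the sciatic nerve by two weeks and arriving in the paw a week or two later. Collecting only L4 would hide this completely.

The main change is to examine L5 as well. I will inject DiI into the paw just after transection. At five weeks, I will inspect the ligature's ventral face under the dissecting scope, then section the L5 ganglion and look for labeled neurons. Labeling there would indicate that cut axons had regained the paw.

Dye cannot tell me whether they respond to touch, so I will book the rig for separate animals. There I can probe the skin and stimulate the sciatic nerve while working through most of the L5 dorsal root in centrally cut filaments.

For behavior, I will keep to one spot in L4 territory. Dermatomes overlap, however, so from week three my legend must allow for both populations unless I have excluded L5.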